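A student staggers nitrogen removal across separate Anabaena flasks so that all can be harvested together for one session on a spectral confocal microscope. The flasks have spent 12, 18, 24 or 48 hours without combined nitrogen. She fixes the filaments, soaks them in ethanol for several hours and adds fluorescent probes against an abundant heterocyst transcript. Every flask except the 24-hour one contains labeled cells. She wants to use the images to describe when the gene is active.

**Question 1. Does the last flask show a second round of differentiation?**

It need not. Heterocysts permeabilized at length in ethanol can accept probes until roughly 20 hours, appear empty around 24, and be detectable again as mature cells by 48. A freshly completed envelope that later loosens is the likely cause. Using separate flasks does not remove this effect, because the cells in each pass through the same stages. Neither new proheterocysts nor a restart of transcription is needed to explain her images.

**Question 2. How should she prepare and score the next series?**

She should retain the late flask and add several between 24 and 48 hours, since nobody can yet tell her when labeling resumes. The target should ideally span at least 1,000 bases, covered by 40–48 TAMRA-labeled probes of 20 nucleotides. After formaldehyde fixation, she should use 70% ethanol for one hour at room temperature, 3–5 hours at 4°C and one more hour at room temperature, then hybridize. With 561 nm excitation, she should set detector bands of 565–580 nm for probe and 660–700 nm for pigment.

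Most importantly, she must assign stages before viewing the label. Weak pigment alone marks a proheterocyst, and weak pigment with a thick brightfield envelope marks a mature cell. She then tabulates the labeled fraction by stage and flask.

For vegetative cells, corrected signal = probe − k × pigment, where k is the probe-to-pigment channel ratio in unprobed vegetative cells. That ratio shifts unpredictably in heterocysts, so these need a semiquantitative comparison with unprobed heterocysts of matching stage.

**Question 3. What must she check before drawing conclusions?**

She needs a ribosomal RNA probe to test entry, an independent transcript assay for each flask, and a mutant lacking the probed region to test specificity. A downstream insertion may leave the signal intact. The envelope explanation is inferred, the timing comes from one strain and protocol, and late positives may not typify all mature cells.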